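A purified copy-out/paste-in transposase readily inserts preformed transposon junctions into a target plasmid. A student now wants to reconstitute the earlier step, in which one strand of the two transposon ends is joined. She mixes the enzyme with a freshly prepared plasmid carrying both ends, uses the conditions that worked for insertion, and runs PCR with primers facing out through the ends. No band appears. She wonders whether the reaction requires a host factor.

**1. Why is it too early to invoke a host factor?**

Freshly prepared plasmid is mostly supercoiled, and that can keep end joining below detection. One transposase can favor supercoiled DNA as an integration target yet need linear DNA to give detectable junctions. Her insertion conditions may therefore be wrong for this step.

**2. What should she do next?**

She should cut the donor once in its backbone, sparing both ends and their flanks, before adding enzyme. This becomes her main reaction, with equal supercoiled donor alongside and one-ended and no-protein controls. Cutting only afterward cannot reveal junctions that never formed, although she should linearize the stopped supercoiled sample so that both templates amplify comparably. She should then sequence any band.

**3. What would junctions from linear donor alone establish?**

They would show that the enzyme joins ends without an added host factor. They would not distinguish loss of supercoiling from the presence of free DNA ends. The known preference rests on one enzyme, so she should test hers further by comparing linear, supercoiled and relaxed circular donors with quantitative PCR.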